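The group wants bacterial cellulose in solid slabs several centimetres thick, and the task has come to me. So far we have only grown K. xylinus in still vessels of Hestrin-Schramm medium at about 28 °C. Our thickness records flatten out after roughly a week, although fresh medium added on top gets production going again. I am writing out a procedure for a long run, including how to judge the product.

A quick report of total height could pass off a heap of unbonded sheets as a slab. As a floating pellicle gains weight, even 1 mm of daily medium can cover it, and a separate one starts at the new surface. I cannot count on tinier feeds to solve this, since that remains unsettled. My procedure must hold the first pellicle still.

First, I will get woven stainless steel mesh with roughly 1 mm apertures. The hold comes from cellulose growing into the holes. Around 0.2 mm it only lies on the surface, and at 2 mm it embeds so deeply that harvesting wastes more.

Second, I will suspend the mesh firmly and horizontally from the rim, then add inoculated medium until the meniscus is at the wire. This makes the first pellicle develop inside the mesh.

Third, once it has formed, I will feed from above each day, leaving the mesh where it is. The dose in millilitres is 0.1 times the internal cross-section in square centimetres.

Fourth, I will record thickness daily. I expect just short of a millimetre per day, so several centimetres will need a month or two and matching headspace.

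Fifth, I will look for liquid between layers. If I see any, I will examine the anchoring before anything else, and lower the dose if medium continues to collect.

Finally, I will peel, wash and section the slab from top to bottom. Visible bands are fine if they are bonded, but sliding sheets mean failure. A vessel fed identically without mesh will tell me what the anchor adds.

The aperture has only qualitative support, the dose is approximate, and both come from one strain. If our conditions differ, I will bracket both and score attachment, delamination and leftover cellulose. The slab will dry less dense than ordinary static cellulose, so anyone wanting thin, dense film should keep using unfed cultures without mesh.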